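An instrument that measures one property, dear student, will merge any two things that happen to share it.

Plant engineers meet this when making the drug precursor taxadiene in leaves. Adding a supposed booster enzyme raises a native compound with nearly the same chromatographic retention time and the same main ions. The peak grows, and yield seems to improve when it hasn't.

Drug formulators meet it when a precipitate shows a Raman band matching the melted drug, and they call it amorphous. An unfamiliar crystal form can have that very band. In both cases, the expected substance collects another's signal.

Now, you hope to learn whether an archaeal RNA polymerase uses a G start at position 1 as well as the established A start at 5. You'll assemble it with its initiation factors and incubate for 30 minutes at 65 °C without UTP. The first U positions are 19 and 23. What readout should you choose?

Sizing the RNA alone would leave you as exposed as trusting that one peak or band. An 18-mer would suggest upstream initiation, but a chain begun at 5 is also 18 long if it runs through the first stop and halts at the second. Like the native compound or the hidden crystal, it would swell the signal you hoped for. Impure nucleotides or misincorporation can cause such leaks, though their extent with your enzyme needs measuring.

Read out the 5′ nucleotide along with length, since the 18-mer otherwise gives only a maximum for upstream use. Label one reaction with γ-32P ATP and another with γ-32P GTP. Leave out phosphatase treatment, and control for stray kinase activity with inactive polymerase. GTP label in the 18-mer supports your new start, but check the ATP lane before crediting it with the whole band: an 18-mer there is read-through.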